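A slice of normal mouse brain infected with prions can keep its neurons for weeks after prion levels stop rising. Harvest it on a schedule adapted from faster slices that overproduce prion protein, and it appears undamaged, although degeneration is coming.

Similarly, a TANGO2-family protein mixed with oxidised heme may need hours to develop the absorbance peak that signals binding, possibly because it prefers reduced heme. An early scan suggests no binding. Both observers mistake "not yet" for "never".

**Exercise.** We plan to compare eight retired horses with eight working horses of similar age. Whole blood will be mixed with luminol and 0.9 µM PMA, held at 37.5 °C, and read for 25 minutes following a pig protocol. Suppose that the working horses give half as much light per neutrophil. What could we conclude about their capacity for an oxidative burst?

**Solution.** The endpoint was chosen for a different organism, and an unfinished response cannot reveal its final size. The 25-minute reading is our premature harvest or scan. It understates both groups, and the working horses could be falsely labelled impaired when they are simply later.

We could conclude only that their early output is lower. Pigs peak within about 10–15 minutes, but the limited evidence for horses puts the peak at 50–60 under these conditions, for reasons still unknown. Measure at 5-minute intervals for at least 90 minutes, continuing if the signal has not begun to fall, and then compare the whole neutrophil-corrected curves.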